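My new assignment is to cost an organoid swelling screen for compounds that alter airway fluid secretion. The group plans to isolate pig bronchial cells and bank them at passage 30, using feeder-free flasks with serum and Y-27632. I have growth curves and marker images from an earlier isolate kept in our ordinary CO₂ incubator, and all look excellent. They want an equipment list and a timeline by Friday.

A quick budget based on those curves would pay for a large bank that probably cannot supply the screen. After roughly 30 passages in ambient oxygen, pig airway cells make organoids that almost always break apart. Their growth and markers give no hint of this, and changing oxygen during differentiation does not repair it.

The first item on my list is therefore an oxygen-controlled incubator with a nitrogen supply. It must be running at 2% O₂ and 5% CO₂ before the tissue arrives, and the cells will stay there for the entire expansion. Our existing incubator will house the differentiating organoids, which do best at ambient oxygen with continued Y-27632. I need to order enough inhibitor for both phases.

I cannot simply declare passage 15 safe in air, because the onset of failure is unknown. The low-oxygen approach also has little replication behind it. My timeline will include intermediate frozen stocks and at least three weeks to watch passage 30 pilot organoids and inserts before we buy the compounds.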